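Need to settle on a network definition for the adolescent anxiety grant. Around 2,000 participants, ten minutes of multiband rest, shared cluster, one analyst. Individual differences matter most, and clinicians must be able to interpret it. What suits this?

I'd use individualised versions of the Yeo 17 networks, estimated with the multi-session hierarchical Bayesian model (MS-HBM). It captures personal topography from ten minutes of data and keeps names clinicians recognise.

1. Process to the surface, censor motion and require about five clean minutes, budgeting for 15 to 25 percent exclusions.
2. Pilot on 100 participants, splitting each scan into two pseudo-sessions, and use adolescent priors if available.
3. Add anatomical amygdala, hippocampus and striatum regions, because the method covers only cortex.
4. Prespecify network size and a few connections as primary outcomes, since anxiety effects will probably be small.

PROFUMO is better if overlapping networks are central to your hypothesis, but demands more computing and checking. If you choose it, budget for the stochastic version at about 100 modes, since coarse fits can merge distinct signals and distort connectivity. If your analyst is stretched, use group ICA with about 25 components and dual regression.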